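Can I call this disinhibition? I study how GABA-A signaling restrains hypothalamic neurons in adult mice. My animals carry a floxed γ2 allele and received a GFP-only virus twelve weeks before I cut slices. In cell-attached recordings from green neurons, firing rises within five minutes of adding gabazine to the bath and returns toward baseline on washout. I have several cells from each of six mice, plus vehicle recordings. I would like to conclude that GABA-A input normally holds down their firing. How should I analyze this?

Compare each cell's firing in gabazine with its own baseline, using equal windows once the rate has settled. That paired change is your result, and disinhibition is the right reading.

The time to worry is when inhibition has been removed from adult neurons for weeks. Deleting γ2 with Cre can kill cells by eight to twelve weeks, leaving you recording only survivors. Your virus carried no Cre, so the floxed gene was never deleted. These neurons lost inhibition for a few minutes in the bath, and you need no degeneration time course to interpret that.

Subtract baseline rate from drug rate for every cell, and do the same for the vehicle recordings to account for drift. Compare the two sets of changes using mouse averages or a mixed model with cells nested within mice. Show the washout, and exclude unstable recordings by a consistent rule. Then report that GABA-A signaling restrains firing in these slices. Unless you also blocked excitatory transmission, allow that some of the effect may come through neighboring neurons.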